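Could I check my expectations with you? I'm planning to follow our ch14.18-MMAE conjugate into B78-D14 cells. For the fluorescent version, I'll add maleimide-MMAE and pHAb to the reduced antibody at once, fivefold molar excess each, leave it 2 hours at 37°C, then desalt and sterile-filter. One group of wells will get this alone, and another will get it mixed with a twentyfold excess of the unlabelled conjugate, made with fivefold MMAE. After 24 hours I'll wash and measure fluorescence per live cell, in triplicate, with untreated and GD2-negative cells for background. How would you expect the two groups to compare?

Both conjugates recognise GD2, and pHAb brightens on reaching acidic compartments, so competition at the surface should reduce the internalised signal.

If the dye is thiol-reactive, it will compete with MMAE for roughly eight cysteines, leaving the tracer with somewhat less drug. That would alter this comparison only if it greatly changed GD2 binding, which is unlikely because those cysteines lie away from the binding sites. Both groups also receive the same tracer.

The extra MMAE in the competition wells could impair trafficking or remove cells over 24 hours. However, once GD2 approaches saturation, twentyfold more conjugate delivers far less than twentyfold more drug. Toxicity may affect the size of the decrease, but is unlikely to reverse it. Blocking also depends on concentration: simple binding predicts roughly 90% inhibition with tracer at its dissociation constant, and about 65% at a tenth of that.

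The wells with excess unlabelled conjugate should therefore be markedly dimmer per live cell, probably by roughly 80 to 95% after background subtraction at ordinary tracer concentrations of a few micrograms per millilitre. Together with low signal in GD2-negative cells, that would support saturable, GD2-dependent uptake.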